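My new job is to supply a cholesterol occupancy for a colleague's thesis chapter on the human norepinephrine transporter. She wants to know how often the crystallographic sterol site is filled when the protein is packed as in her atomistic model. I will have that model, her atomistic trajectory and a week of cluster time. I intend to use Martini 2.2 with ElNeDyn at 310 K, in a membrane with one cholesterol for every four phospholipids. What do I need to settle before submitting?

I need to deal with one tyrosine first. In Martini 2.2 monoamine transporters with only the ElNeDyn network, it swings from the core into the membrane, and cholesterol binding at this site changes considerably. A default run would therefore miss the state she wants.

I will locate it by alignment with Y274 of the human dopamine transporter and hold it inward through equilibration and production. My first try will be V = ½k(x − x₀)² between its outermost bead and a core backbone bead it faces. Her mapped model supplies x₀, and her trajectory supplies that distance's standard deviation, σ, for k ≈ RT/σ². I will plot the distance to verify the orientation and run unrestrained copies too.

Reading these notes, she asks, "Does anyone know why it swings out?"

I tell her that the cause is unsettled. The network links only backbone beads, which might permit an artificial flip, but the exposed position could also be a real state. Her chapter will therefore give both occupancies, with the restrained one representing the core-facing state.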